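Dear student,

Someone steering an unfamiliar cursor overshoots again and again before getting the feel of it. If you estimate their rate of error correction from the whole session, those large early misses drag it down. You have to fit the settled trials on their own.

Cells on fluorescent gelatin pose a similar problem. They digest spots beneath themselves and also far away, probably by releasing enzymes in vesicles. Distant digestion can change much more, and a total count understates that change. Each overall figure conceals two behaviours, which brings me to your plan.

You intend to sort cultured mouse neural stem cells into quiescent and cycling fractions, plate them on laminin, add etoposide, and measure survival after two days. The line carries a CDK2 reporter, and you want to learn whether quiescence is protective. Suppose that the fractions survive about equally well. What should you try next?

Sorting records how a cell began, and a beginning can represent cells as poorly as it does cursor users. Epithelial cells under genotoxic stress often leave the cycle and then survive better. I suspect that yours may too. Your cycling well would then combine two fates, as the gelatin count combines two activities, and you could abandon a correct hypothesis.

Even a perfect sort cannot exclude protection, so film the next experiment. Read CDK2 every 12 minutes, from a day before dosing until two days afterward. Separate lineages that were already quiescent, those that convert, and those that keep cycling. Converters have necessarily survived a while, so also compare deaths occurring only after most conversions. Then compare wild-type and p21-knockout cells under drug and vehicle, checking that the knockout really prevents quiescence here. If quiescence protects, the drug should cost the knockouts more.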